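Living things can have fuel to spare and still lack one ingredient, and the resulting failure is easily taken for part of their nature.

Cultured fly cells made to overproduce the signalling protein Hedgehog need cholesterol to process it, and cannot make their own. Ordinary medium can provide too little. Unfinished protein stays inside, suggesting that Hedgehog is inherently harder to release than it is.

The yeast Malassezia furfur can likewise be misjudged. A strain that makes little pigment on a simple agar darkens well on other recipes, possibly because the first has no added sulfur. In each case, the menu shapes an apparent trait.

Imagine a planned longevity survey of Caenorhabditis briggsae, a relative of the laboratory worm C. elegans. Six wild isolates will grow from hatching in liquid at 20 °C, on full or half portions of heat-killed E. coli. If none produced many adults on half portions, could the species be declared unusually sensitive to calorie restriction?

Here again, one diet is being used to judge an organism, and smaller portions reduce every ingredient along with the calories. Reaching adulthood is the counterpart of secretion or browning, and the missing ingredient may be something spoiled by heat. The species could look much more fragile than it is.

In C. elegans, limited evidence shows that halving heat-killed food can halt larvae in a dormant stage called dauer, while live food can be diluted about thirtyfold. For its relative, this is a suspicion to test. Offer 200, 100, 75, 50 and 25 percent portions, both heated and live, and count adults daily for a week. Unless nearly all mature on the intended portion, rear them on a proven one and restrict only adults.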